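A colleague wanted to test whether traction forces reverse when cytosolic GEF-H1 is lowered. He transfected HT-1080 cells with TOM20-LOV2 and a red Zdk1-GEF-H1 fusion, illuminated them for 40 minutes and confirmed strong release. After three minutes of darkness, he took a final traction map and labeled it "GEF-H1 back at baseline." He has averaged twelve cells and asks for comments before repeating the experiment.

The baseline label is unsupported. Although LOV2 reverts quickly, this anchor tends to aggregate and can leave GEF-H1 cytosolic after normal release. He should insert moxBFP with flanking coiled-coil linkers between TOM20 and LOV2, pilot about half an hour of darkness, and record at least 24 cells, expecting only around half to recover. For each, he should divide the bleach-corrected cytosolic fall by the preceding rise and confirm return to mitochondria. Traction should be judged only in recovering cells, with exclusions reported, or lingering GEF-H1 could pass for irreversible contraction.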